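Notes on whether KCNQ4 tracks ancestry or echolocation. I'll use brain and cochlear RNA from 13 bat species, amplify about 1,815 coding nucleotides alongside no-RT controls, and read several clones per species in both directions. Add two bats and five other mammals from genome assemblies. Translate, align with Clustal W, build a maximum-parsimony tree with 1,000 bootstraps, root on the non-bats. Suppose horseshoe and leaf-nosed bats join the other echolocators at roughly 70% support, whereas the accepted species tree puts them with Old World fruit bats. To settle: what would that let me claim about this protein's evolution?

Let's follow the molecule first. KCNQ4 message sits in brain or cochlea, starts degrading during dissection, and is then copied and cloned. Delay costs us yield, but it does not rewrite the coding sequence. Copying errors should show up as disagreements among clones. The tissues may splice the message differently, so we align only shared exons, but nothing in handling should give separate echolocators the same replacements.

Now we follow the channel through evolutionary time. It has to fold, assemble and conduct potassium in outer hair cells, so most changes are rejected. Could fast lineages still collect matching residues by chance and attract each other under parsimony? That becomes serious when branches are long and sites have changed repeatedly. Across roughly 605 residues of a conserved channel, we expect bats to differ by only a few percent, far from saturation. An occasional chance match is possible, but several that happen to follow echolocation are less likely. Branch lengths and a likelihood tree would check this cheaply.

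Could the gene really have a different history, through incomplete lineage sorting or introgression? Then silent sites should group the echolocators too. We already have those data, and we would expect them to recover the species tree, leaving the conflict in the amino acids.

We could therefore claim that the KCNQ4 protein tree groups echolocating bats against their ancestry, with moderate support, and that parallel amino acid evolution associated with echolocation is the likeliest reading. Since 70% may rest on a handful of sites, we should map replacements onto the accepted species tree, name the shared ones, and show the synonymous-site tree alongside. The topology alone would not demonstrate positive selection, altered channel function or two independent origins of echolocation.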